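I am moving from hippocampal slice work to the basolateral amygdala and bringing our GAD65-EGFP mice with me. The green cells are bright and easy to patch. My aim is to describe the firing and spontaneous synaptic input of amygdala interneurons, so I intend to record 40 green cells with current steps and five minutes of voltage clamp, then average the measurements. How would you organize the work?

Plan on about 60 recordings, and put biocytin in every pipette. The selectivity you relied on in hippocampus does not carry over: around one green cell in three in this nucleus appears to be a principal neuron. A simple average would blend excitatory and inhibitory cells.

That estimate is thinly supported, so get your own first. Stain sections from several animals for CaMKII and interneuron markers, ideally backed by Slc17a7 and Gad1 in situ hybridization. If p is the share of green cells carrying the excitatory marker, revise your target to at least 40/(1 − p).

Then classify every fill. Accept cells with sparsely spiny dendrites and VGAT-positive boutons as interneurons. Call those with densely spiny, pyramidal-like dendrites and CaMKII staining principal neurons. Soma size and firing cannot decide the matter, because CCK basket cells are also large and have fairly broad spikes.

Average the confirmed interneurons, list principal and unresolved cells separately, and see whether adding the unresolved ones alters anything. If you find hardly any principal neurons, reexamine how you chose and classified cells.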